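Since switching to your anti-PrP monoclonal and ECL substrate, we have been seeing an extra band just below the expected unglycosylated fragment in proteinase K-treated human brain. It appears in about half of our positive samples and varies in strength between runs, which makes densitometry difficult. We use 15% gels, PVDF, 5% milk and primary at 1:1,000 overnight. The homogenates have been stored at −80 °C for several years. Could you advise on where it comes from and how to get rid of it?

The likeliest source is uneven proteinase K cleavage, now visible with more sensitive detection. Variation between runs points that way, while storage at −80 °C is unlikely to be responsible.

First, run one existing digest with your old and new antibodies, including ours at 1:5,000 and 1:10,000, and take shorter exposures. If dilution leaves a clean triplet, excess signal was bringing up a minor fragment. Include digested negative brain and a strip without primary, since a band in either suggests background or, in the negative brain, undigested normal PrP.

Next, digest two affected samples at matched protein with fresh enzyme at 50, 100, 200 and 400 µg/ml for an hour at 37 °C. Keep pH constant and stop with PMSF. If the band disappears, adopt the lowest dose that reliably clears it. This matters particularly if the clone is 1E4, with which mildly digested type 1 (around 5 to 10 µg/ml) can show a 19 kDa band that mimics type 2.

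A persistent band may be real. One at 19 kDa beneath type 1 could be coexisting type 2, so compare it with a type 2 reference, probe with 3F4 too, and report it if confirmed. Antibodies against the C-terminal half can also detect shorter PrP fragments that 3F4 misses, in which case 3F4 is the better choice for quantification. The epitope on the datasheet will tell you whether this applies.

For densitometry, resolve any remaining band on a longer gel and measure it separately on unsaturated digital images. Avoid pooling glycoform ratios from the two antibodies.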